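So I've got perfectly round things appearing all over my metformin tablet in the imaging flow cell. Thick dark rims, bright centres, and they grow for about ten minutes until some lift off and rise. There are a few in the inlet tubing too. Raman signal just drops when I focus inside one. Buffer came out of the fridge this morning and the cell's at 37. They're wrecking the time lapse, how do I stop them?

Those are air bubbles, and degassing the buffer should stop them. Cold buffer holds more air than it can at 37 °C, so the excess comes out on the tablet and tubing as it warms. The dark rims, rising and loss of Raman signal all fit.

For the next run:

- Warm the buffer to about 41 °C, vacuum filter it through a 0.45 µm membrane, and keep stirring under vacuum for five more minutes. Helium sparging also works, but sonication alone is less reliable.
- Pour it gently and use it promptly. Keep the reservoir covered, barely stirred and at 38 to 39 °C, so the buffer doesn't warm any further in the cell. Short, insulated inlet tubing helps.
- Flush the lines and empty cell for five to ten minutes, tapping to dislodge trapped air. Put the outlet uppermost if you can.
- Load a fresh tablet and refill slowly from below. Have your focus and acquisition ready beforehand, because metformin dissolves quickly.

If you're using bicarbonate buffer, vacuum will strip carbon dioxide and shift the pH, so degas the water first, then make up and equilibrate the buffer at temperature.

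Before using another tablet, run buffer alone for twenty minutes. If bubbles still arrive through the inlet, check for a loose fitting on the pump's suction side, then add a bubble trap just before the cell. Slight back pressure at the outlet also helps keep gas dissolved, provided the cell is rated for it.

If the blank is clear but a few bubbles appear as the tablet wets, that is probably air escaping from its pores. A brief pulse of higher flow usually shifts them, but use the same pulse in every run.

I'd repeat any dissolution rate measurements from today, since attached bubbles mask the surface and disturb the flow. Leaving tomorrow's buffer out overnight will make it quicker to warm and degas.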